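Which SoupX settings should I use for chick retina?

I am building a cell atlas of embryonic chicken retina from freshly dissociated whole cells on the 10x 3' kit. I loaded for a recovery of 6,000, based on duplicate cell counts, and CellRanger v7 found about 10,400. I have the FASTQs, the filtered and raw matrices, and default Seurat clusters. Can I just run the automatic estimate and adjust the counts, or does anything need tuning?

The barcodes you supply may matter much more than the settings. You have over 70% more calls than you loaded for, and many could be empty droplets or damaged cells.

SoupX looks at marker genes in clusters that should not express them and calculates roughly this:

contamination = observed marker counts / (total UMIs in the cluster × the markers' fraction of ambient RNA)

For empty droplets the ratio approaches one. That is probably why including them can inflate the overall figure severalfold, making the correction remove real signal. Work through these steps.

1. Make a histogram of log UMIs for the called barcodes. A distinct low peak, together with your surplus, points to overcalling.
2. If it is there, repeat `cellranger count` with `--force-cells=7200`, which allows 20% over your target. Using `--expect-cells` will not do, because it only guides the caller.
3. Plot again. The low peak should be reduced but still recognisable. If it has gone, you may be losing real cells, so try something like 8,400.
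4. Put a UMI threshold at the minimum between the peaks. Choose it afresh for any other library.
5. Cluster provisionally and locate the barcodes under the threshold. Suspect ones often group together between related cell types on the UMAP. Delete them unless they have distinctive markers. If they are real RNA-poor cells, reconsider the cap as well.
6. Recluster what remains, and give SoupX those counts, the new labels and the entire raw matrix.
7. Run `autoEstCont`. Values of 0–10% are common for whole cells, and anything far higher should send you back to the calls before you consider a manual value.
8. Repeat at a few nearby caps, and run `adjustCounts` once the estimate is stable.

The evidence for this comes from a single tissue, without an independent measure of contamination, so that last check matters more than the exact cap.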